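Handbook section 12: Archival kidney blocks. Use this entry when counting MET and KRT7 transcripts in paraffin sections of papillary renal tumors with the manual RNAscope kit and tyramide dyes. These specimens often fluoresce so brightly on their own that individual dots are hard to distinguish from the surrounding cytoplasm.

The usual instinct is to bleach before adding probes, but that weakens staining and can make expressing cells look negative.

1. Finish hybridization and AMP1–3 first, because completed trees tolerate bleaching.
2. Rinse in PBS, then illuminate for 30 minutes on a white lightbox in fresh PBS containing 4.5% hydrogen peroxide and 24 mM NaOH to reduce autofluorescence.
3. Wash well with sterile deionized water, then wash buffer, since residue could impair HRP.
4. Only now apply HRP reagents and dyes, sparing both.

Losses remain unquantified, so check PPIB counts against an unbleached neighboring section.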